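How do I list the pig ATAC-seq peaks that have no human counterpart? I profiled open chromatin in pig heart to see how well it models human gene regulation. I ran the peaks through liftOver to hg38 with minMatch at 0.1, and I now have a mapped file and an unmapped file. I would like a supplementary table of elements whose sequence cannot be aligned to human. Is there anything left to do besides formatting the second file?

Yes, get a second alignment's verdict. Even permissive liftOver finds only what its chains contain, and another pipeline can map equally many peaks while missing different ones. Query every peak against the independently built Ensembl EPO mammalian alignment, matching assemblies first. Accept any peak with at least one base opposite a human base rather than a gap. Your table should hold only peaks that fail both sources, labeled "not alignable by either method." It might shrink by about half, but that guide comes from limited human-mouse evidence, so cross-tabulate your own calls.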